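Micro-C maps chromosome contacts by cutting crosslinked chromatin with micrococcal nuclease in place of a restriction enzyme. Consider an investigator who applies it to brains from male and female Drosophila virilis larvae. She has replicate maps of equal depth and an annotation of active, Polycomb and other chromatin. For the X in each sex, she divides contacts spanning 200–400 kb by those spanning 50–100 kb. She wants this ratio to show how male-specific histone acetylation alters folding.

The female X lies against a homolog in these cells, while the male X has none. Her ratio therefore reflects pairing as well as acetylation, whichever enzyme cuts the DNA. Losing inter-homolog contacts might seem bound to lower it, but the remaining fibre also refolds. Simulations predict relatively more distant contacts, probably through greater flexibility, so the ratio can rise with no change in chromatin state. Equal depth does not prevent this.

To estimate that rise, model the X as a self-avoiding, semiflexible chain of state-labelled 10 kb beads. Start two copies together, tethering about 100% of active, 75% of Polycomb and 50% of other beads. Then run fresh dynamics with the copies apart and untethered, leaving all else fixed. Count contacts within 160 nm across a few hundred trajectories and calculate her ratio for each condition. The change is the baseline against which acetylation must be judged.

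This expectation derives from a single model, and flexibility has not been measured. She can check it in inactive chromatin, where unpairing should also raise the ratio.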